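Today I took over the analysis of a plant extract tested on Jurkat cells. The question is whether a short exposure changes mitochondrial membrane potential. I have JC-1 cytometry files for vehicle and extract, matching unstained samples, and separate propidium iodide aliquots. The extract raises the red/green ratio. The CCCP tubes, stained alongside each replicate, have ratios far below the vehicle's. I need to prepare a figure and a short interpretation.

Can I read this increase in the ordinary way? I would hold back if the uncoupler control were absent, flat or shifted upward, as can happen in *Prototheca wickerhamii*. In those circumstances, the dye might not be following potential. Here CCCP lowered the ratio in the same cells under the same staining conditions, just as it should. An oddity in an alga gives me no reason to overrule that, so I will do the standard analysis.

1. I will gate out debris and doublets, applying the same gates and compensation across the JC-1 samples.
2. I will subtract the matching unstained signal from each channel. The undyed extract-treated cells matter because plant compounds can fluoresce.
3. For every replicate, I will work out R = red/green and then F = R(extract)/R(vehicle). I will also view red and green on their own to see what moved.
4. I will plot the individual F values with their mean and spread, placing the normalized CCCP values beside them so that readers can see the expected drop.
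5. I will check the propidium iodide aliquots for loss of membrane integrity, as I would for any treatment that might affect staining.
6. I will interpret a corrected F above 1 as pointing toward hyperpolarization, and one below 1 as pointing toward depolarization.

Provided the increase survives background subtraction and the cells are intact, my text will read: "The extract increased the JC-1 red/green ratio, consistent with mitochondrial hyperpolarization. CCCP decreased the ratio as expected." I will add the fold change once I have calculated it.

Before this becomes a firm claim in a paper, we should confirm it with a second potential-sensitive dye, such as TMRM, with its own CCCP control. Today's figure can go ahead with the conventional reading.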